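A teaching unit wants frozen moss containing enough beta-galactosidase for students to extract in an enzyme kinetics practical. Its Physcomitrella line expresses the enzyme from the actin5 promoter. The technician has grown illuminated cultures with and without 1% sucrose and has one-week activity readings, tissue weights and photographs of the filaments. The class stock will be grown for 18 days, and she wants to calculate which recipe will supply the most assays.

An extract assay gives c(t), the activity per gram of fresh tissue on day t. Weighing gives the harvestable mass, m(t). The available enzyme is therefore Y(t) = c(t) × m(t).

Dividing a supplemented culture's yield by its control's gives R(t) = concentration ratio × mass ratio. A supplement helps only if R exceeds one at harvest.

One-week readings predict R(18) only if those ratios hold steady. With 1% sugar, the concentration ratio can start near one and fall to a tenth or less over two to three weeks. Breaking even would then take at least ten times the tissue. Switching to glucose is no remedy, as it depresses product with little gain in mass.

Photographs supply neither term. Sugar and auxin both induce caulonema, yet push c in opposite directions.

It follows that the stock should grow without sugar. Test auxin directly, using three cultures with 10 µM 1-naphthaleneacetic acid and three without, and compare Y through day 18. The sugar effect is documented for only one protein, so carry the existing cultures to day 18 to check this enzyme.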